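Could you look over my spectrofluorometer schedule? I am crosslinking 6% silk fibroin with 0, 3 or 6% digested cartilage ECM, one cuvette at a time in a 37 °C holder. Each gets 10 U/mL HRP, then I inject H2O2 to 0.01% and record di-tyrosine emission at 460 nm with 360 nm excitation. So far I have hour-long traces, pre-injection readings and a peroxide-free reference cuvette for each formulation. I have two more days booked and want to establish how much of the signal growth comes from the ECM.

Your reference cuvettes never receive peroxide. ECM has its own fluorescence, which can fall for roughly ten minutes once HRP and H2O2 are both present, and further with more peroxide. Neither those references nor your pre-injection readings capture that loss, and the strong silk signal could hide it in a blend.

Use your remaining time as follows.

1. Run replicate cuvettes of 3% and 6% ECM alone, from the same batch, with your usual doses of both reagents. Add ECM without HRP to measure drift. Keep the slits, detector voltage and temperature unchanged.
2. Record just before injection, immediately afterward and at least every five minutes. Take the pre-injection value as F(0) unless dilution matters, in which case use the first value after injection.
3. Subtract F(0) from each silk trace to get S(t), and from each blend to get B(t).
4. Average the ECM-only traces at each concentration and locate the time of the minimum, tmin.
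5. From then onward, calculate E(t) = F(t) − F(tmin) for each ECM cuvette. Report the drop, D = F(0) − F(tmin), separately. Crosslinking during the dip cannot be resolved.
6. Overlay each B(t) with S(t) + E(t).
7. Add D to each blend's plateau as a rough check. Any conclusion that changes is unresolved.

You may not be able to assign ECM a share of the signal, because the components need not add. A blend could exceed the sum because silk lessens the drop or because silk crosslinks with ECM, and fluorescence cannot tell which. Check gelation separately too, since ECM can brighten without setting.

The evidence for this dip comes from one ECM source, and its size inside blends is unknown. If your cartilage digest shows none, ordinary baseline subtraction will do.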